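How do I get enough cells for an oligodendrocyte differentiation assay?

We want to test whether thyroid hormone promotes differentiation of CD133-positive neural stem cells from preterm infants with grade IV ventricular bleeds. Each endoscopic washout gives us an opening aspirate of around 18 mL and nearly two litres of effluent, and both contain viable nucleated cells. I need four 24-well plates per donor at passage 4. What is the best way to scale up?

Your aspirate, provided it precedes irrigation, is undiluted ventricular fluid, whereas the effluent is mostly Ringer's solution flushed through afterwards. Expand only the aspirate, reseeding at 12,000 cells/cm² and allowing about four days per doubling. Resist adding effluent to boost numbers. Its cultures tend to have under half the CD133-positive share even after three passages, so a weak hormone response could simply reflect your starting population. This difference is not widely confirmed, so grow some effluent separately and compare CD133 within each donor at passage 3 before filling your assay plates.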